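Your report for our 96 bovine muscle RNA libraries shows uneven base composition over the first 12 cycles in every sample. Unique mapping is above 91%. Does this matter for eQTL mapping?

No, this is the normal signature of random hexamer priming, which biases roughly the first 12 bases of RNA-seq reads and routinely triggers a FastQC warning. Those bases are real transcript sequence, and your unique mapping above 91% shows that the reads align well. Because the bias is shared across all 96 libraries, it should not create associations with genotype.

Leave those cycles untrimmed, since clipping them shortens the reads without changing which fragments were captured. Go ahead with quantification and your usual normalization and covariates.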